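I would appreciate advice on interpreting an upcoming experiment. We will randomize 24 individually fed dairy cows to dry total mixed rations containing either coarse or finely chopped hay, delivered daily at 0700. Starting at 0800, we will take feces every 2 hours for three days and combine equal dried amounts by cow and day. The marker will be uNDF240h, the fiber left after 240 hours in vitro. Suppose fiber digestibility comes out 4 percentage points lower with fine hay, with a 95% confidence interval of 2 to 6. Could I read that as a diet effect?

Yes, you could. The concern with this marker in cows fed a dry ration each morning is that its fecal concentration can cycle daily. Grabs confined to the first 4 hours after feeding can then understate fiber digestibility, and a gap of a few points from any single hour deserves little trust. Your collections begin in that window but continue evenly through three complete days. Each composite covers the whole cycle, so the starting hour does not matter.

Proceed with the ordinary analysis. Using each ration's own values and dry matter concentrations, calculate digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal fiber / diet fiber)]. Average the three daily results for each cow, and compare the groups with the cow as the experimental unit. Describe the values as marker-based estimates, since agreement between composites and total collection is not established.

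If that analysis gives the interval you describe, conclude that fine chopping lowered estimated daily fiber digestibility by about 4 points, and report it with the interval.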